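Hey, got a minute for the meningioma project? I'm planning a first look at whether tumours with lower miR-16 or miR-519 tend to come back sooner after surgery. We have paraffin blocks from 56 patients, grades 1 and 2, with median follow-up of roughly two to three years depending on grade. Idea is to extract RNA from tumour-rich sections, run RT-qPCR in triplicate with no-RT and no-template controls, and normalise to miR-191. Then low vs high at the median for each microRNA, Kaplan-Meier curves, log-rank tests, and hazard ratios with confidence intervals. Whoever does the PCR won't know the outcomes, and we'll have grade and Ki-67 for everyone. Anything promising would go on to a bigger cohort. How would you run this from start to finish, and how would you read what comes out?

Let's begin with the clock. We define time from surgery to radiological recurrence, censor at the last scan, and record extent of resection and any radiotherapy. Then we count recurrences, because those determine how much we can learn. With this follow-up we might have roughly ten to fifteen, possibly fewer.

At the bench, we mark tumour-rich areas, avoid haemorrhage because red cells carry plenty of miR-16, and use an FFPE extraction that retains small RNAs. We mix grades and block ages across batches, run the planned controls, and check that miR-191 doesn't drift with grade at equal input. Expression is the miR-191 Ct minus the target Ct, so higher means more. We fix the exclusions and median splits before linking outcomes.

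Could the median hide a real threshold? It could if risk were confined to a small extreme group, but nothing here suggests that, and a graded relationship should still show in the same direction. Searching cutoffs with so few events would mostly find noise. We keep 28 versus 28 and add a Cox model with continuous expression as a secondary check.

Grade could also explain a separation, since grade 2 tumours recur sooner and may express less of either microRNA. That would limit a claim of independent prognostic value, but the association would still answer our first question. We check it with a grade-stratified model and examine Ki-67 separately.

So we run it as planned, reporting both microRNAs with Kaplan-Meier curves, numbers at risk, log-rank tests and low-versus-high hazard ratios. A ratio well above one, supported by the continuous analysis, earns a place in the bigger cohort, especially if it persists within grade. With about a dozen events, the interval will span roughly threefold either way, so a nonsignificant result leaves a moderate effect open.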